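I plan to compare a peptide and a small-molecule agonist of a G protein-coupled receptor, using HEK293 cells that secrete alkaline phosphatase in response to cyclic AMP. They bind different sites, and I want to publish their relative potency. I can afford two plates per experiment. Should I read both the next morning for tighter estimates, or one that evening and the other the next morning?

Consider what the first design holds fixed: two quite different molecules get a single incubation. Whenever candidates respond differently to a condition, the value chosen for it helps decide the contest. Some RNA-making enzymes look feeble in the standard enzyme's alkaline buffer simply because they work best in mild acid.

Your counterpart to pH is the time allowed for phosphatase to collect. If one agonist is slower, a morning reading will tend to favour it and an evening reading its rival, and you might credit binding site for a gap that partly reflects your schedule. Among agonists of the immune sensor STING, such gaps can change by tens of times. The cause is unknown, so for your receptor this is only a suspicion, and I can't say which ligand would lag.

Take the second design, because a potency ratio can depend on readout time and tighter replicates cannot reveal that. Put full curves for both ligands on each plate, allow for a hundredfold shift, and confirm that the evening signal defines both plateaus. Divide each early EC50 by its late value, and compare these shifts on a log scale across independent experiments. Also follow cyclic AMP onset at each ligand's evening EC80. If the shifts agree, publish one ratio for that window. Otherwise, add time points and publish each ratio with its time.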